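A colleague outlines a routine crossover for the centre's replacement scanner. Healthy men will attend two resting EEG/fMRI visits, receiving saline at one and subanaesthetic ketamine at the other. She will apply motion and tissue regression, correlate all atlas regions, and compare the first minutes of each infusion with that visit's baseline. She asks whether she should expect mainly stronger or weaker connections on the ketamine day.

Run the contrast both with and without independent component analysis (ICA) denoising before naming a direction. Expect mainly stronger connections from your planned regression, and mainly weaker ones once ICA noise components are removed. A saline visit cannot cancel noise that accompanies only the drug.

Add a third model that swaps each ICA regressor for a phase-randomised version correlating below 0.1 with it. If only ICA shifts the balance, the removed content matters, be it artefact or neural signal. Unless all three agree, present them together and call the direction cleaning-dependent.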